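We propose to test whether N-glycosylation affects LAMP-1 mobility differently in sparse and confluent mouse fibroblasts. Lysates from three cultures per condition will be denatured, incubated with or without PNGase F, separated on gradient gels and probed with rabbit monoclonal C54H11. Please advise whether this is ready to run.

You are asking one antibody to follow a protein through a chemical change, which fails if the change removes what it recognises. With mouse LAMP-2, clone GL2A7 can give a blank after PNGase F instead of a core band, probably through loss of a glycosylation-dependent epitope. Experience with that clone is mixed, so its users should check it on a digest and switch to a validated antibody if necessary.

That problem requires an antibody that cannot bind the product. C54H11 is already known to detect mouse LAMP-1 after PNGase F, which is exactly your application.

Go ahead as proposed, with each digest beside its mock. If bands differ beforehand and converge afterwards, report a difference in N-glycosylation.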